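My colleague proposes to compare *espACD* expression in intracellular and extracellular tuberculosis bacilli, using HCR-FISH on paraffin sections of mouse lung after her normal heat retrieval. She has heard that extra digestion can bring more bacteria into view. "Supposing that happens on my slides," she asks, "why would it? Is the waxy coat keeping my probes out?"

It may be, but that explanation has not been proved. In this material, treatment directed at the capsule, mycolic acids and peptidoglycan yields more numerous, brighter rRNA-labeled bacilli than heating alone, and lets one operon's mRNA be seen in single cells. Easier probe passage would account for that. So would the release of RNA masked by fixation, and a brighter image cannot distinguish the two.

Either way, her plan needs revising, because she could be comparing only the readily labeled members of each population. The fuller preparation runs through amylase/pullulanase, SDS, proteinase K, achromopeptidase, dilute HCl, the mycolate esterases trehalose dimycolate hydrolase and lysin B, and finally lysozyme. RNase inhibitor accompanies these steps, and retrieval follows them.

Laboratories disagree on the benefit, so she should check before making the esterases. I recommend lysozyme/achromopeptidase on spare sections, probed for 16S, a message known to be present and a negative control. If she sees ribosomal signal with hardly any specific message, she should take up the fuller preparation, confirming its advantage on an identically mounted and imaged serial section.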